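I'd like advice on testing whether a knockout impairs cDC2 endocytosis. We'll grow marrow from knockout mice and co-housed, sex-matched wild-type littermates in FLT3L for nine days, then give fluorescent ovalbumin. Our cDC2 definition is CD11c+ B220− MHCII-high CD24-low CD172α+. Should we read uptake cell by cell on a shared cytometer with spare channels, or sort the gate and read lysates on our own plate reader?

Most reviewers would ask about genetic background first, but littermates take care of that. My concern is that one marker rule is trusted to select the same cells in two differentiating cultures. Neighbouring stages often share identity markers, and whatever slips in has its behaviour attributed to the intended cells. Sorting midbrain dopamine neurons by the Pitx3 reporter, for instance, also gathers neurons lacking dopamine machinery, and once their RNA is pooled, their contribution can't be removed.

Your lysate would be equally irreversible. In FLT3L cultures, half or more of that gate can be dendritic-lineage precursors, which ingest much more protein than cDC2s despite being weak at T cell priming. A knockout that merely reduced their numbers would appear to have a cDC2 endocytosis defect, while a real defect could vanish under their signal.

Choose the cytometer, and give the spare channels to CD115, CX3CR1 and CD83. Offer ovalbumin for one hour at both 37°C and 4°C, then stain on ice to preserve CD115. With fluorescence-minus-one controls, separate CD115+ CX3CR1+ precursors from CD115− CX3CR1− cDC2s, and divide the latter into CD83+ mature and CD83− immature cells. Compare genotypes for frequency and uptake in each subset, and claim a cDC2 defect only if uptake falls within the double negatives.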